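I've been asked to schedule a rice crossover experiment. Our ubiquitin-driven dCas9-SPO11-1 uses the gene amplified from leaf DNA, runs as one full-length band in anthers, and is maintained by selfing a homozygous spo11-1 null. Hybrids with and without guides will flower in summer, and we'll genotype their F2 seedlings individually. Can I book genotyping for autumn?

That date assumes an engineered gene works like its original. Copies stripped of introns sometimes don't, possibly through lost isoforms or weaker expression. A cDNA version of this fusion can leave rice nulls sterile, and would probably waste my season.

But that requires the introns to be missing, and an insert from leaf DNA has them. Labs report mixed results, so the thing to check is rescue of a null by intact protein. Our self-fertile stock and its single full-length band already support that, though a trace of released SPO11-1 can't be excluded. Nor am I typing pollen, where false recombinants call for a mixed parental control.

I'll keep the genomic construct, book autumn, and count two meioses per F2 plant.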